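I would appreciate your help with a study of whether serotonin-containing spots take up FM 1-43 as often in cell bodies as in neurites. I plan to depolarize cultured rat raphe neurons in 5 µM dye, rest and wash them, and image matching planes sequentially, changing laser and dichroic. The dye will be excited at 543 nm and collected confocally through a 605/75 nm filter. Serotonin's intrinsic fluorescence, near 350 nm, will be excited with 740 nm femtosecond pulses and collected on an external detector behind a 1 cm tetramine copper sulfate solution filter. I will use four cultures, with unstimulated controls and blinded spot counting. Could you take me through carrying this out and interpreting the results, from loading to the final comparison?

The 740 nm pulses will also excite FM 1-43, so its emission could masquerade as serotonin. However, deep-blue tetramine copper absorbs strongly around 600 nm, where the dye emits, while passing near-ultraviolet light. At roughly 0.1 M, a centimetre attenuates that band by several orders of magnitude, making false overlap unlikely. The solution should stay sealed and clear, since ammonia loss causes precipitation.

Depolarization also releases serotonin, so newly labelled vesicles need time to refill. Changing the dichroic can shift the image, which matters if the offset approaches a spot radius. A consistent rest and bead registration handle these adequately.

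The plan is sound. Load in high potassium with calcium for about 10 minutes, rest for about 20, and wash in dye-free, low-calcium saline. Image the dye first, because the pulses can bleach it, then serotonin. Identify spots independently in each channel and calculate the fraction of serotonin spots carrying dye in somata and neurites. Estimate chance overlap by shifting one channel within each compartment, correct for it, and subtract the corresponding unstimulated values. Report the paired soma-minus-neurite difference across the four cultures with its confidence interval. A narrow interval around zero indicates similarly frequent uptake, while a consistent deficit indicates less labelling of recycled stores in that compartment.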